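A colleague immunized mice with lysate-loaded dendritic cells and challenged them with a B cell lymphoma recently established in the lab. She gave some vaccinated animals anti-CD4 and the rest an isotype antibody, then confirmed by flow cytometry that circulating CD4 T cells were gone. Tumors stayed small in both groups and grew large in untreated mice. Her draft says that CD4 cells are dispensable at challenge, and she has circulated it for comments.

The draft should say that their role is undetermined. Nobody has checked whether this lymphoma expresses CD4, and B cell origin is no guarantee. If it does, the antibody could remove protective cells while suppressing the tumor itself, leaving tumor size unchanged. Both of her checks would still look perfect.

She should first stain the challenge stock and tumor from untreated mice with her depleting clone, gating on live tumor cells and excluding host lymphocytes. The stain needs Fc blocking, an isotype and splenocytes as a positive control.

She should also compare anti-CD4 with isotype in unvaccinated mice. Slower growth could reflect direct action or regulatory T cell removal, and persistence in hosts lacking T cells would favor direct action.

If the lymphoma is positive, she can knock out its Cd4 gene and repeat the depletion, after verifying that growth and vaccine protection survive the edit and the direct effect disappears. Subtracting the unvaccinated effect is unreliable, because killing changes the burden that immunity faces. If it is negative, ordinary depletion with matched unvaccinated groups will do.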